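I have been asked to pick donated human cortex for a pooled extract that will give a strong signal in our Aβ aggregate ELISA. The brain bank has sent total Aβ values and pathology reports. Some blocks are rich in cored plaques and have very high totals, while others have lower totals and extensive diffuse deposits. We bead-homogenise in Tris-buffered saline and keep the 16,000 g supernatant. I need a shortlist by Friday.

What will actually reach my tube? Cores should mostly pellet, whereas loose deposits may shed fragments that stay suspended at this force. The diffuse blocks could therefore read highest despite less Aβ and fewer small oligomers, then read lowest after 100,000 g. I will shortlist them alongside cored blocks. That expectation comes from limited mouse work, so I will split each pilot supernatant, ultracentrifuge one half, and assay dilutions of both. The sedimentable share is 1 − C100/C16. I will pick by volume times usable dilution at 16,000 g.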